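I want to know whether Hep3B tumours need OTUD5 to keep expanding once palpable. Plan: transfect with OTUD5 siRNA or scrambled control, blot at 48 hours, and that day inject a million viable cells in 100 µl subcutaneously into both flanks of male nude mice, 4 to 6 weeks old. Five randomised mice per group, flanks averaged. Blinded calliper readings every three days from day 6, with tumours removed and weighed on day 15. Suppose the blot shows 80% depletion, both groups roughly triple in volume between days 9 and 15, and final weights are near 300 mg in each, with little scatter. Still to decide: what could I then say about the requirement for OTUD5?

The main thing to consider is whether OTUD5 would still be depleted during the growth you care about. With siRNA there is no integrated construct to be silenced or maintained by selection. The cells get one dose, which is degraded and diluted as they divide, and protein typically recovers within roughly five to seven days of transfection. Your day 9 to 15 window falls 11 to 17 days after transfection. A pause in division during engraftment could buy a few days, but tumours that triple in six days are doubling about every four, so substantial depletion is unlikely to last through that window. The 48-hour blot describes only what you injected.

The remaining 20% of OTUD5 might also be enough for its job, since it is an enzyme. That would qualify even a sustained knockdown, but it is secondary here, because both groups will probably have near-normal protein when you compare their expansion.

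You could therefore say that transient OTUD5 depletion at implantation did not detectably alter later growth or day 15 weight. You could not say that established tumours do not need it. Matching curves and 300 mg tumours are quite compatible with a real requirement, and the small scatter does not help with that.

To answer your question, make Hep3B lines with doxycycline-inducible shRNA or CRISPRi, using two independent targeting sequences and a non-targeting control. Let tumours reach roughly 100 mm³, then randomise to induction or no induction, including doxycycline-treated non-targeting controls. Confirm protein loss in tumours several days after induction and at the endpoint, and follow growth for two to three weeks as humane limits allow. If you run the present design anyway, blot some tumours around days 6 to 9, when I would expect OTUD5 to be largely back.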